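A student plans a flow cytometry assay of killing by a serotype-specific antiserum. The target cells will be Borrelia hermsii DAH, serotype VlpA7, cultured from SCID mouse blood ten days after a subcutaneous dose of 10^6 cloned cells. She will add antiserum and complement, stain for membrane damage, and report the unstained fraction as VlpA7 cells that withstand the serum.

Question 1. Why is that interpretation unsafe?

Most cultures prepared on this schedule contain both the founder and switched variants. Gene conversion replaces the expressed vmp gene without antibody, and SCID mice have no adaptive response to eliminate the founder. A viability stain cannot distinguish a surviving VlpA7 cell from a cell that no longer makes the antiserum's target.

Question 2. What should she examine first?

The variants may originate in the starting stock, the animal or the culture medium. She should type the inoculum and blood from days 3 and 10, each with and without culture. This means amplifying the expression locus and inspecting HindIII digests and sequence traces for additional bands and peaks. A defined mixture shows how small a minority she can see.

Question 3. Suppose only the day-10 samples contain variants, both before and after culture. What should she do?

She should first try a harvest around day 3 and check that it yields enough cells for cytometry. She should then type each assay culture and use only those that meet her purity threshold.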